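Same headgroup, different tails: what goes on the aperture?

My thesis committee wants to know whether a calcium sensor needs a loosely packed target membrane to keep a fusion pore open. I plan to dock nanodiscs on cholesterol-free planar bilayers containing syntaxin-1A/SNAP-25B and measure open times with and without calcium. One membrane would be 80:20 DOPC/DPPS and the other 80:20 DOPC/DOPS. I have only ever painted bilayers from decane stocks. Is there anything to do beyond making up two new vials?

Best answer: Your DPPS vial is the problem, because this saturated lipid does not dissolve in decane. That comes from hands-on experience rather than measured solubilities, but plan around it. Using DOPS alone would lose your comparison: in cholesterol-free membranes, synaptotagmin-1 penetrates and stabilizes pores with DOPS, while DPPS largely prevents both.

Start from water instead. Suspend each mixture at 30 mM in pure water and combine 5 µl with 1 µl of t-SNARE liposomes (about 400 µM lipid, 400 nM protein). Pipette this over the aperture and dry the cup horizontally in a vacuum desiccator for 60 minutes.

Mount it at once, add 25 mM HEPES, 10 mM KCl, pH 7.4, to the trans side, and press firmly on the cup to unplug the hole. Fill the cis side with 25 mM HEPES, 100 mM KCl, and reseal with a brush dipped in plain decane. When a bilayer forms, exchange the cis buffer and add nanodiscs.

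Make your DOPS controls by this same route, so that preparation cannot masquerade as packing.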